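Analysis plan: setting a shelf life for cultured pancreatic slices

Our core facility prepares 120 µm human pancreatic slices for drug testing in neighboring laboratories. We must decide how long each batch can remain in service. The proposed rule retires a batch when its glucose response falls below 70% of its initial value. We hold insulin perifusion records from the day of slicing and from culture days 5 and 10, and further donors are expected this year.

The shelf life depends on the initial value, which we will measure after about 24 hours of recovery. Slicing temporarily depresses the glucose response, and ordinary washout does not appear to reverse this. Dividing by a slicing-day value would inflate retention and could keep failing batches in service.

**Recovery.** Reference slices will rest on collagen- and fibronectin-coated 35 mm dishes with gas-permeable perfluorocarbon bases, because submerged transwells risk core hypoxia. Each dish will hold at most three slices in 1 mL of medium, replaced every 8–12 hours, at 30 °C in humidified atmospheric oxygen. Any shipped batch will be timed from arrival.

The medium will be BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES, antimicrobials, 100 µg/mL soybean trypsin inhibitor, and 10 µg/mL each of aprotinin and chymostatin.

**Assay.** At every time point, slices will be shaken for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose. Three or four per chamber will then be flushed with that buffer at 100 µL/min for 90 minutes. One-minute fractions will cover 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl.

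**Calculation.** Each fraction's insulin will be divided by mean basal insulin. Within each donor, percent retention will equal 100 times the later area under this curve during high glucose, divided by the corresponding rested area. Reference runs must show steady basal release and clear glucose and KCl responses. We will also examine absolute insulin, since leakage depresses the index. The 70% rule will then be applied.

**Limits.** Existing records lacking a rested reference will not determine shelf life, because no correction factor exists. Support for the recovery period is thin, so we will divide consecutive slices from upcoming donors between immediate and rested runs to check the effect locally.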